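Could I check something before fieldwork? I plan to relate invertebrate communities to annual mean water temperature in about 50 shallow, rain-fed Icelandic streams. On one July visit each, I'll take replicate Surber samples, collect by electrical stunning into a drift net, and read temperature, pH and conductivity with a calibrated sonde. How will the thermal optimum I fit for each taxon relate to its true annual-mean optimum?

I'm starting with the thermometer, because the fitted optimum inherits whatever temperature axis I give it. A single reading stands in for an annual mean in springs and groundwater-fed streams, including many of Iceland's geothermal ones, where storage underground smooths out days and seasons. Shallow, rain-fed streams lack that buffering. They follow air temperature and sunshine, sit near freezing for months, and peak around July. As a rough estimate, one averaging 3–5°C over the year could read 9–14°C on a July day. Calibration cannot remove that gap.

Could I just subtract a constant? Probably not. These streams converge near zero in winter and diverge in summer, so July differences tend to exaggerate annual ones, by amounts that depend on depth, snowmelt and groundwater input. Time of day and weather can also shift a reading by several degrees, which may rival the entire spread of annual means across the sites. That would shuffle streams along the gradient, flatten the response curves and pull weighted-average optima towards the middle of the July range.

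I also wonder about stunning, which relies on the water carrying enough current. Rain-fed water is dilute, so catches may vary with conductivity. The Surber samples provide an independent check, however, making this a smaller concern if I analyse the methods separately.

So I expect your fitted optima to be systematically warmer than the true annual-mean optima, very roughly by 5–8°C, with distorted tolerances and only a loosely preserved ranking of taxa. To get annual-mean optima, anchor a logger in each stream, where it will stay submerged, and record hourly for a full year. Failing that, log a representative subset and model the rest from air temperature and catchment features. With only one visit, report the results as optima for July spot temperature.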